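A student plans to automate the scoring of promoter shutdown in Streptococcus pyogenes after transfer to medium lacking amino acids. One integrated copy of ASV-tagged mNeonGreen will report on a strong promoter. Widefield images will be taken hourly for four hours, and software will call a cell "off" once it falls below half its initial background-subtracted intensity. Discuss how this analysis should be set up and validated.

Model answer: The rule divides by a starting value, and the reporter's design makes that value small. Accelerated breakdown drains a reporter before shutdown as well as after, by an amount that decay rates may predict poorly. Ratios to a baseline near zero are dominated by noise.

The first frame supplies that baseline here. Cells would cross the threshold by chance, and the resulting "shutdown times" would say little about the promoter.

The strain must therefore be changed before the software is tuned. In S. pyogenes, ASV renders single-copy mNeonGreen almost undetectable by widefield, an effect whose size is unexplained. The student should use the species' full ssrA tag ending in LDD, which is commonly assumed stable but gives visible cells that fade usefully. Starting intensities must clearly exceed those of a promoterless control.

After a complete translation block, LDD loses roughly 20% by one hour, half by three and 60% by four. If decay is similar without amino acids, which needs checking, a halving rule would lag shutdown by about three hours. The student should instead compare each trace with those of cells whose translation is blocked at transfer, and report differences in hours, never minutes.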